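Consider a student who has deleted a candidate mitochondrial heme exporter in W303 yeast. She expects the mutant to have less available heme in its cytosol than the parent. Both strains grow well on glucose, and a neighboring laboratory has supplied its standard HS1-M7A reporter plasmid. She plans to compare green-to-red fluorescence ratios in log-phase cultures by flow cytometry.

The strain's HAP1 allele determines which sensor can report a decrease. M7A's familiar 20-50% occupancy belongs to S288C derivatives, in which Hap1 is defective. Healthy W303, with functional Hap1, keeps far less heme free, so M7A is usually almost empty and a real export defect could go unseen. The student should use high-affinity HS1, which starts around 70% occupied. Because that estimate has limited support, she should first read both sensors in the untreated parent, calibrating against heme-depleted cells and permeabilized, hemin-saturated cells, and confirm that HS1 has room to fall.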